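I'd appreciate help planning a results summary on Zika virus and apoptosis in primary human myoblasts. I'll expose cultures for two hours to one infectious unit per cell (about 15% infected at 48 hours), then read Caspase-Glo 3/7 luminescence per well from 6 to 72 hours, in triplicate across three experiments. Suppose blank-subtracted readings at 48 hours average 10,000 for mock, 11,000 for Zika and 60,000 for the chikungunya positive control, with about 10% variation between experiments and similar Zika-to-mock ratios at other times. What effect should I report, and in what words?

I get a Zika-to-mock ratio of 1.1, an increase about the size of the variation between experiments, against sixfold for chikungunya. My first question is whether the uninfected 85% could be hiding a strong response. If infected cells had six times the baseline activity, the well would read 0.85 + 0.15 × 6, or 1.75 times mock. That is 17,500, which would be easy to see. If chikungunya infects only part of its culture, its response per cell is larger still. The observed 11,000 corresponds to about 1.7-fold in infected cells, and allowing for noise, anything from no change to roughly threefold. Dilution could therefore conceal a modest response, but hardly a chikungunya-like one.

Next I consider what the materials add. Serum has some caspase-like activity, which a blank of the same complete medium removes. The virus stock could carry caspases from dying producer cells, but that would raise the Zika signal, especially early, and the ratios show no such excess. The detergent reagent lyses infected and uninfected cells alike, and the positive control shows that the substrate and luciferase work in this medium.

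I also wonder whether handling could discard dying cells. Removing the inoculum at two hours precedes any likely apoptosis, and the reagent is normally added directly to the well, so detached cells still count. Provided there is no wash before reading, and with sampling from 6 to 72 hours, a large missed wave of death seems unlikely.

I would report no detectable increase, in these words: "Zika virus did not detectably increase caspase-3/7 activity in primary human myoblast cultures from 6 to 72 hours. At 48 hours, with about 15% of cells infected, activity was 1.1 times mock, within experimental variation, compared with 6.0 times for chikungunya virus. These data argue against strong apoptosis induction, although a modest response confined to infected cells is not excluded."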